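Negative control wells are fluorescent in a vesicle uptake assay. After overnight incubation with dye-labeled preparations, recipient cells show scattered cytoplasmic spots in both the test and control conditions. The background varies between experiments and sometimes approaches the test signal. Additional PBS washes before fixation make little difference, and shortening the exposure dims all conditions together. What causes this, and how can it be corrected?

The likeliest cause is dye carried through cleanup, especially with PKH or DiI, which form aggregates that pellet with vesicles. Once cells internalize them, washing cannot help.

Compare untreated cells, dye in buffer and labeled unconditioned medium, processing both dye controls like the vesicles.

- Spots with dye alone indicate carryover. Reduce the dye to 1 to 2 µM and clean up by density gradient, since aggregates can also survive size exclusion.
- Spots only with labeled medium indicate stained lipoproteins or protein. Collect serum-free and purify before labeling.
- Spots in untreated cells indicate autofluorescence, which a far-red dye usually avoids.
- If your control is pelleted vesicles briefly Triton-treated before CFSE labeling, surviving vesicles or protein aggregates may keep it bright despite size exclusion. Check by electron microscopy, then try stronger lysis or a density gradient, respectively.

Also shorten the incubation to two to four hours to limit dye redistribution. If lipid dye background persists, switch to a covalent label such as CFSE, followed by size exclusion.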